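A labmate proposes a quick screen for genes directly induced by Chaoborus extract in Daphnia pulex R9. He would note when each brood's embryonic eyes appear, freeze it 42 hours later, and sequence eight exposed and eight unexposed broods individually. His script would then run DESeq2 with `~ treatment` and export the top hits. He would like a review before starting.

The script needs a step before testing. Despite identical ages, 42-hour R9 broods form two expression groups whose difference outweighs the cue's, so lopsided membership can create false hits.

He should view a principal component plot shaded by treatment and the molt markers kkv and nvd1. If the markers distinguish groups but overlap across treatments, he can test within a group containing replicates of each, adding the markers' first principal component to the model. Complete separation by treatment calls for trying molt timing on spare broods first. Whether adjusting improves accuracy is unsettled, so he should export his original table beside any corrected one.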